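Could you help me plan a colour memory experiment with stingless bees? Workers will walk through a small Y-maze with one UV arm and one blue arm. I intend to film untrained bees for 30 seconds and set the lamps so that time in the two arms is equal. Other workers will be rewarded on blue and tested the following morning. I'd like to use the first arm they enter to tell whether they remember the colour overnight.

Get more than total time out of those calibration films. In walking honey bees, UV matched to blue on time loses the first choice by about two to one and overtakes later. This isn't established in stingless bees, but the same pattern would look just like memory for blue.

1. Fix first entry as your readout and 30 seconds as your trial length.

2. Film about 70 to 100 untrained workers at the equal-time setting, enough to detect a 2:1 bias. Alternate the sides of the colours.

3. Score each bee's first entry, and separately plot the share of bees in each arm at every second.

4. Plan controls with the same light exposure and overnight wait as the trained bees, but no pairing of blue with reward. Judge memory against them instead of 50:50, since exposure alone can shift preference.

5. If first entries and the time course are both balanced, keep your lamp settings. If either is uneven, count first entries at several intensity ratios, take the ratio closest to an even split, and recheck both measures in fresh workers before training.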